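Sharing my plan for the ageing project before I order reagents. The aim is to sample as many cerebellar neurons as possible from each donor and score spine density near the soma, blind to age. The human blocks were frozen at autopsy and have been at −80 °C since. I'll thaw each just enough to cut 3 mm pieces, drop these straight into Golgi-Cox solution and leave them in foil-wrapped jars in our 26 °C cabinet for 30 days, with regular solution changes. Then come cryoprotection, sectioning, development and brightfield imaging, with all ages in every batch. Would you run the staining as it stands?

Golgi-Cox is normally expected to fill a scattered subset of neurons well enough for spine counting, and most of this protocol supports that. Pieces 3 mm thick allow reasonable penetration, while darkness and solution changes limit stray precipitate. The incubation temperature needs more thought, because these blocks were frozen without fixation. Warmth speeds diffusion, but thawed tissue has leaky membranes and active enzymes, so it may decay before the stain reaches it. The plan alone cannot show which process is faster.

That takes an experiment, and the limited evidence so far points one way. Unfixed, previously frozen human cerebellum yields severalfold fewer neurons at 26 °C than near 0 °C, and warm staining also costs spines, probably through autolysis. Staining two pieces from one donor, one warm and one cold, would reveal the difference.

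Running the plan as written would therefore sacrifice most of the neurons that irreplaceable blocks could have shown. Bare dendrites might be read as biological spine loss, and blind scoring with mixed batches would not reveal damage common to every jar. Sparse filling might even prompt a move to 37 °C, which makes matters worse.

The staining should be moved out of the cabinet. Put the barely thawed pieces into chilled Golgi-Cox solution and hold the wrapped jars in ice water, or failing that at 4 °C, with chilled solution changes. Keep the full 30 days, since spines fill slowly in the cold. Visible dendrites will be somewhat shorter, an acceptable price when scoring near the soma.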